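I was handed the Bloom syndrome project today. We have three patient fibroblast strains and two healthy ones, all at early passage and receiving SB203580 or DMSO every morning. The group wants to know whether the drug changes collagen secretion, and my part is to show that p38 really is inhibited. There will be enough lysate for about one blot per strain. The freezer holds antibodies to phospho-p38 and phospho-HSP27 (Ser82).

With one blot, I need a band whose behaviour I can interpret. Phospho-p38 is out, because the drug stops catalysis and the kinase can stay phosphorylated.

HSP27 tempts me, but it lies two steps downstream, and other kinases can reach Ser82. In Rothmund–Thomson fibroblasts that signal can hold steady with p38 blocked, even though it drops in normal cells. The evidence is slim, and I can't assume Bloom cells do the same. Still, a good response in my healthy strains wouldn't vouch for the patient ones.

So I'll order a total MK2 antibody and look at the protein p38 phosphorylates directly. I'll run each strain's DMSO and drug lysates side by side, spreading out the 45–50 kDa region. I want two bands in DMSO and only the lower one in drug, since the slower form is activated MK2. If DMSO gives no doublet, I can't call it either way.

Any leftovers can go to phosphorylated and total HSP27, to see whether they agree. If that phosphorylation lingers after upper MK2 has gone, I'll leave the dose alone.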